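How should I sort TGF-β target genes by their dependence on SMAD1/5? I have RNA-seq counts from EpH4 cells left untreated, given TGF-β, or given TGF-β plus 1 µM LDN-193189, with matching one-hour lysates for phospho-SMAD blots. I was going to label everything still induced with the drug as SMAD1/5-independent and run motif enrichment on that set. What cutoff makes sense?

No cutoff will justify that label, because SMAD1/5 is probably still partly active. Your dose stops BMP-driven phosphorylation but only dampens the TGF-β-driven kind, possibly because TGFBR1 phosphorylates SMAD1/5 docked on inhibited ACVR1. Dependent genes could land in your independent set.

Add a condition combining 1 µM LDN-193189 with 0.125–0.25 µM SB-431542. Before sequencing, adjust SB-431542 until one-hour blots show baseline phospho-SMAD1/5 and nearly undiminished phospho-SMAD2. Check that ID1 and ID3 induction collapses while JUNB still responds, then classify genes using that condition.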